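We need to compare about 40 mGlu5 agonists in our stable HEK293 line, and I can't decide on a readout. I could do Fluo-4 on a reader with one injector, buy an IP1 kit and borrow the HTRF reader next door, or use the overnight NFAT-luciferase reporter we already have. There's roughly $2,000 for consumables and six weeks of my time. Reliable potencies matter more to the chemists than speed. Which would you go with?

I'd use IP1. It accumulates close to the receptor and gives a stable endpoint suited to reliable potencies. Fluo-4 is transient and awkward for 40 compounds with one injector, while overnight NFAT adds desensitization, toxicity and glutamate buildup.

- Use white, low-volume 384-well plates with ten half-log concentrations in duplicate on three days. That is 2,400 wells, or about 3,000 with controls and optimization. Get a quote first, since this could exceed $2,000. Single wells on three days would roughly halve it.
- Control ambient glutamate, which raises the baseline. Incubate beforehand in glutamine-free, glutamate-free medium with dialyzed serum, then wash. If MPEP still lowers basal IP1 substantially, try glutamate-pyruvate transaminase plus pyruvate, though some activity may be constitutive.
- Start with 5,000 to 15,000 cells per well and 60 minutes at 37°C in the kit's lithium buffer.
- Put a quisqualate curve on every plate, and convert HTRF ratios to IP1 concentrations before fitting. Report pEC50 and maximum relative to quisqualate.

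Allow two weeks for optimization, three for runs and one for repeats, and check that the neighboring reader handles your plates before ordering.

If the kit is still too expensive, rank with NFAT and confirm the best compounds by IP1. Fluo-4 becomes attractive if you can borrow a FLIPR or FlexStation.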